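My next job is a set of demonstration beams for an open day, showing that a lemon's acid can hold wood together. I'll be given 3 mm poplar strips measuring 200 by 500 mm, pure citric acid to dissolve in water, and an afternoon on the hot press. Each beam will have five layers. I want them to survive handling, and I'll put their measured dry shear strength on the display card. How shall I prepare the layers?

Most people would start by painting both sides of each joint for good measure, and I would have too. But with poplar and this acid alone, two equally treated faces delaminate severely. Treated against bare holds well.

Could I just paint both sides thinly? I can't count on that. The failure comes from a brief observation, which leaves open whether the trouble is where the acid goes or how much there is. A thicker coat on one side is no safe bet either.

I'll use what works: 50% solution at about 134 g/m², or 13.4 g per strip, sprayed on one side of four strips. I'll mark them and dry them for 6 hours at 60 °C before my press slot. They go in facing up, under an untreated fifth, for 20 minutes at 180 °C. The pressures are 1.5, 3.0, 1.5 and 0.5 MPa for 5, 10, 2.5 and 2.5 minutes respectively.

I'll sacrifice a trial beam to check delamination and dry shear, and build the set with a bare face against every coated one.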